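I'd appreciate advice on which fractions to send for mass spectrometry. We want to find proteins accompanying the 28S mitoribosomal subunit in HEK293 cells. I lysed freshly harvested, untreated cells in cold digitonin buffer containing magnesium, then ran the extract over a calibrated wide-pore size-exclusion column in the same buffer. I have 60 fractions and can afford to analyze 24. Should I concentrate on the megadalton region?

A protein elutes according to the size of whatever it is still attached to on the column. When cells are fixed with formaldehyde and extracted in SDS, that attachment depends on covalent links. Matrix complexes such as the 28S subunit can then run as monomers even though cytosolic complexes survive. Your extract stayed in cold digitonin with magnesium, so the ordinary contacts among the proteins and RNA should remain, and crosslinking efficiency does not enter into it.

Yes, choose fractions by assembled size.

1. Use your calibration to locate the region around 1 MDa, and confirm the peak by blotting for a small-subunit protein.
2. Submit consecutive fractions covering that peak and both flanks. Include the earlier fractions containing whole 55S ribosomes if your column resolves them from the void.
3. Correlate each candidate's profile with the median profile of the known 28S proteins, and require matching peak positions.

Treat the matches as candidates for confirmation by co-immunoprecipitation, since unrelated particles of similar size can share fractions.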